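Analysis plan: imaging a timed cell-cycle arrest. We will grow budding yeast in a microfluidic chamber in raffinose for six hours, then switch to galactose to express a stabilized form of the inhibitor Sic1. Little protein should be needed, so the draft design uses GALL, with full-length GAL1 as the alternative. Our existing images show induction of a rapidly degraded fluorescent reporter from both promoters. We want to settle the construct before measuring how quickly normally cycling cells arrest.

The deciding measurement will be expression during raffinose perfusion, because early Sic1 would disturb the baseline cycles. GALL is roughly 50-fold weaker when induced, yet it leaks more than GAL1 in raffinose. Its truncation probably breaks the pair of Gal4 sites needed for full Gal80 repression.

Our existing images cannot settle the choice, since rapid degradation hides weak leak. We will integrate each promoter as a verified single copy driving the same stable fluorescent protein. Cells will reach steady state in raffinose and be imaged alongside reporter-free cells at identical settings.

Leak will equal the candidate's raffinose signal divided by the fully induced GAL1 signal, after subtracting the matching medium's autofluorescence from each. Any other preculture medium will be checked separately, as glucose masks the difference.

We will take the tightest promoter whose induction movies show adequate speed, strength and uniformity, with GAL1 as the default. If it makes excess Sic1, we will test a shorter pulse. Finally, we will count premature arrests in a chamber that never receives galactose.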